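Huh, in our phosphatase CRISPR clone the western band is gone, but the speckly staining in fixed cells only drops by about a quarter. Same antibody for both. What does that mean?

Most of that speckly staining is probably off-target. An antibody can be specific on a western, where proteins are denatured and separated, yet bind something else in fixed cells. The quarter you lost may be the real signal, though clonal or staining variation could also produce a drop that size.

Less likely, the clone still makes a truncated or alternatively spliced protein that your blot missed. Check the whole membrane for new bands, sequence the edited alleles, and see where the epitope lies relative to the cut. Also look at individual cells, since a mixed clone would give bright and negative cells, although it should leave a band too.

The quickest test is to stain parental and knockout cells side by side, with a secondary-only control and identical imaging settings. Include siRNA against a region away from the edit, confirming knockdown by western in the parental cells. If the clone's speckles need the primary but survive siRNA, they're almost certainly cross-reactivity. If they fade, suspect residual protein.

You may rescue the stain by diluting the primary further or trying cold methanol fixation, looking for conditions where the knockout goes dark. If those fail, the real epitope may be masked. In formaldehyde-fixed cells, try replacing permeabilization with 30 minutes in 5% SDS in Tris-EDTA, pH 9.0, then 5 minutes at 95 °C, and wash well. This doesn't work everywhere, so check that only the parental cells stain. Otherwise, use an antibody to another epitope or tag the endogenous protein. Meanwhile, keep this one for westerns and don't report the speckles as the phosphatase's location.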